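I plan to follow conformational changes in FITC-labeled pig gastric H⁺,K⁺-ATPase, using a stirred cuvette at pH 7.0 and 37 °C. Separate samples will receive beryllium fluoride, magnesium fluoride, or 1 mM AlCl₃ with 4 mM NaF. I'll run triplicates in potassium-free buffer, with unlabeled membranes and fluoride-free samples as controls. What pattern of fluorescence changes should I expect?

Your additions will reach the reporter as well as the protein. Whenever a treatment can alter how a signal is made, the reading can move independently of the process you care about. Chromatin researchers meet this when degrading a cofactor raises production of an introduced protein, so that the extra copies possibly conceal weaker binding to chromosomes.

Your signal depends on FITC's ability to emit, and that aluminum mixture happens to quench it strongly and apparently nonspecifically. Direct reaction with the dye is suspected but unproven. Expect a large fall, which could easily pass for a distinct conformation. Your controls won't expose it, because one lacks the dye and the other lacks the complex.

Don't read the aluminum trace as conformation. Drop it from this comparison, and examine that state structurally or by radiolabeled antagonist binding. For a reference, form the true phosphorylated state, E2P, with 5 mM MgCl₂ and 5 mM phosphate, which raises fluorescence by about 8%. In fresh cuvettes, expect a rise of about 7% with 1 mM BeSO₄ and 4 mM NaF, and a slow fall of about 8% with 5 mM MgCl₂ and 10 mM NaF. Compare each plateau's sign and size with the reference.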